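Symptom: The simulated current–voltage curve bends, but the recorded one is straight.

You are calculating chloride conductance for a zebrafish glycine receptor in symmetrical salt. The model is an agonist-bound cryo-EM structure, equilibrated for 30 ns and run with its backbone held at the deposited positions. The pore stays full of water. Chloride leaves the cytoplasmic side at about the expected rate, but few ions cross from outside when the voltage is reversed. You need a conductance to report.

Likely cause: The extracellular domain may be too compact. Ions can reach the pore largely through windows between subunits, and restraints keep undersized windows from widening. Flow into the cell can then be severalfold too low. For chloride, that flow is conventional outward current. A 30 ns equilibration misses rearrangements that take hundreds of nanoseconds.

Fix: Give the protein time to relax before choosing the restraint coordinates.

1. Restart with 5 kcal/mol/Å² on the backbone for 5 ns, ramp to zero over 20 ns and continue for 25 ns.
2. Collect about four 1 µs trajectories with the backbone free and the field off. Secure glycine with distance restraints near 0.25 kcal/mol/Å².
3. Monitor each domain's RMSD, pore water, and the pore, apical and window radii. Reject frames preceding the plateau.
4. Before calculating currents, take two or more late frames with hydrated pores and representative windows.
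5. Anchor each backbone to its chosen frame at 5 kcal/mol/Å². Retain the deposited model as a control.
6. Impose 0, ±100 and ±250 mV through E = V/Lz, where Lz is box height. Use at least three 150 ns runs per voltage, and lengthen them if crossings are rare.
7. Divide net transferred charge by time. Compare the slope at each polarity, and their ratio, with the recordings.

If the bend persists: Sort crossings into lateral and apical routes, and look for ions that reach the vestibule but retreat through the pore. Simulate the transmembrane domain alone. A straight curve implicates the removed domains, although its conductance will be inflated. Mutating charged residues along the suspected route tests it experimentally.

Limits: The evidence is slim and comes from a cation channel. Some asymmetry may remain, and the previously matching direction may overshoot. Collapsed pores are unusable. Holding only the pore during relaxation is a reasonable but untested alternative.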